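Sodium removal is meant to improve mass spectrometry of plasma metabolites. Surprisingly, it can even strengthen the signals of some sodium-bound amino acids, probably because excess sodium had been hampering their ionisation. Other compounds lose signal, so treated and untreated extracts need comparing.

An enzyme assay for oxidised glutathione reads low after blood extracts are shaken with chloroform, probably because traces of solvent inhibit the enzyme. In each case, the reading depends on what surrounds the target.

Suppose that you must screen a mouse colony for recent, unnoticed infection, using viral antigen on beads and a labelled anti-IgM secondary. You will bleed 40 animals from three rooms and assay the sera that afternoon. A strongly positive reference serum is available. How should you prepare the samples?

Whole serum also brings passengers that can depress a reading.

| Target | Suppressor | Step affected |
|---|---|---|
| Amino acids | Probably sodium | Ionisation |
| Glutathione | Probably solvent | Enzyme reaction |
| IgM | Active complement | Probably secondary binding |

Signals can drop two- to tenfold, so an infected room could pass while the reference stays positive. Dilution can restore abundant IgG but may leave scarce IgM invisible.

Inactivate complement at 56°C for 30 minutes, once, and test at 1:20. Heating can raise background, so set the cutoff at the mean plus three standard deviations of about 25 heated negatives. Because laboratories report differing results, first compare heated and unheated portions of weak positives and negatives, and keep the treatment only if it separates them better.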